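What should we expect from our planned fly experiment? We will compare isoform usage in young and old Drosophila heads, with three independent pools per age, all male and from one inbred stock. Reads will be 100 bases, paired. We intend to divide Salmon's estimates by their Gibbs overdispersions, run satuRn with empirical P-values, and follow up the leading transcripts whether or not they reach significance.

Sex and genetic background often confound such comparisons, but you are holding both constant. The weaker link is a data transformation borrowed from another statistical framework. Removing noise as one model defines it can change the signal as another defines it.

Division prepares counts for negative binomial analysis, whereas satuRn examines how a gene's reads are apportioned. Altered portions might be why it can rank more false positives highly after division. It also detects little with three replicates. I would therefore anticipate few or no significant hits, followed by effort spent on an unreliable shortlist. For flies this is an extrapolation from mouse simulations, on which other labs' results are mixed.

Reserve divided counts for edgeR, limma and DEXSeq. DRIMSeq gains little from them, and satuRn should have the raw estimates. With six pools, use glmQLFit and diffSplice in edgeR 4.6 or later, filtering and normalising after division. That should find more while controlling false discoveries. To check, see whether the prior degrees of freedom rise after division, and test leading transcripts from both programs in new flies.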